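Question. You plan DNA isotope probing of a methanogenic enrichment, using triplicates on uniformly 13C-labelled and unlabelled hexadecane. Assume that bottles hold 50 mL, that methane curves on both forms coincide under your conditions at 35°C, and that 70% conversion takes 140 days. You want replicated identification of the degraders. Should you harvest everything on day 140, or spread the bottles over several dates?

Model answer. One deadline for two treatments invites caution, because a slower treatment can be mistaken for an inactive one. Methanogenic cultures can, for unknown reasons, use fully labelled hexadecane many weeks late, despite the small ordinary isotope effect. A shared harvest then yields little heavy DNA and mismatched growth stages.

That error requires a difference in pace, and this culture's curves coincide. Bottles of equal age will therefore be at equal conversion, which is what the comparison needs. Spreading the dates would sacrifice replication for nothing. Harvest all six on day 140, run their gradients, and identify organisms consistently enriched in labelled heavy fractions relative to the controls.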